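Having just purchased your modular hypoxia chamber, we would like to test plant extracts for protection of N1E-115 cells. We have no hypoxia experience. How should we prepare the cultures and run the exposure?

Start with a pilot without extracts to find an exposure that kills 30 to 50% of the cells. Seed about 10,000 cells per well in 96-well plates, in 100 µL DMEM with 10% FBS, and let them attach overnight. Fill the outer wells with PBS. Change gently to low-glucose DMEM, keeping the 10% FBS. Serum-starved neuroblastoma cells can largely escape hypoxic injury while they have glucose, probably because they spend less ATP making protein. Some other cell types die more without serum, so include serum-free wells in the pilot to check yours.

Put an open dish of sterile water in the chamber, seat the O-ring and close the ring clamp. With both ports open, flush with 1% oxygen, 5% CO2 and balance nitrogen at 20 L/min for five minutes. Stop the gas, clamp both tubes and incubate at 37°C. Reflush after an hour to clear oxygen released by the plastic and medium.

Try 24, 48 and 72 hours in separate runs, each with a matching normoxic plate. Measure LDH release against fully lysed wells for each condition, subtracting medium blanks because serum contains LDH. If injury is slight, use glucose-free medium and 95% nitrogen with 5% CO2 for two to eight hours, followed by a day of normal culture.

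Then add extracts an hour before exposure at 1 to 100 µg/mL, with matched DMSO at 0.1% or less, in three independent experiments. Dose the normoxic plate too, to reveal toxicity. Plant pigments and polyphenols can distort assays, especially MTT, so include cell-free extract blanks and confirm hits by counting dead cells.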